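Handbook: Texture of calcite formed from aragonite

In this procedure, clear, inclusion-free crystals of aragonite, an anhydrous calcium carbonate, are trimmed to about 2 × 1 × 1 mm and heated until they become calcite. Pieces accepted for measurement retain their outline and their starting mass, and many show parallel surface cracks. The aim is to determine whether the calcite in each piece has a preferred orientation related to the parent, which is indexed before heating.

1. Check whether the reaction releases water. Millimetre-sized gypsum apparently traps its own water and recrystallizes randomly inside, so it must be ground before heating to reveal inherited orientation. Aragonite has no water of crystallization, and these pieces lose no mass. Proceed with whole crystals as usual.
2. Mount each piece using the reference face recorded during indexing, so that parent and product share a coordinate frame. Handle it gently, because cracked pieces can crumble.
3. Take a Mo-Kα frame and index it, since leftover aragonite reflections must be kept out of the calcite analysis.
4. Record area-detector frames every 5° through a complete turn, because a single view samples too few orientations.
5. Correct for background and absorption, which can distort intensities, and calculate pole figures for several calcite reflections.
6. Read the figures at face value. Maxima consistently related to the parent axes support inheritance, with cracking possibly broadening them. Flat figures mean that the piece has little preferred orientation.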